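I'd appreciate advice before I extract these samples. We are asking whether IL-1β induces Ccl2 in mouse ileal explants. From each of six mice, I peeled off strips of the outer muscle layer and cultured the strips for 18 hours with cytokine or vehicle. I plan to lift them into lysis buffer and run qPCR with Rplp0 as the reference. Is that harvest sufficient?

Go ahead and lyse the strips directly, with one RNA sample per well. Lifting out the tissue becomes misleading when ileum is cultured overnight with its mucosa, because villi fall into the medium and can take the detectable response with them. Such cultures call for a separate pellet sample and segments matched for Peyer's patches. You plated only peeled muscle, so your wells contain no villi to lose.

Put the plate on ice, rinse each strip briefly in cold PBS, and homogenize it promptly in lysis buffer. Muscle is fibrous, so disrupt it thoroughly. Treat the RNA with DNase, check its integrity, and reverse-transcribe equal amounts. Confirm that Rplp0 holds steady with treatment.

For each strip, subtract the Rplp0 Cq from the Ccl2 Cq to obtain ΔCq. Subtract the same mouse's vehicle ΔCq from its treated ΔCq to obtain ΔΔCq, and report 2^−ΔΔCq. Run a paired test on the ΔCq values with the six mice as replicates, and describe the result as the response of the ileal muscle layer at 18 hours.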